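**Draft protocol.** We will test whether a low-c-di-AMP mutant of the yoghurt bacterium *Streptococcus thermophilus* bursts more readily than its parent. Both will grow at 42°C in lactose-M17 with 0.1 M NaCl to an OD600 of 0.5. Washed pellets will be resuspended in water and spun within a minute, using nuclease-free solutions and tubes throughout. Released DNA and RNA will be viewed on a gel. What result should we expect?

**Comments.** Contaminating nucleases might seem the chief threat, but your choice of solutions and tubes already covers them.

I would look instead at the hours of preparation that precede a minute of testing. Living cells enter an assay in a state shaped by their past, and transfer does not reset it. Unpurified heart cells made from stem cells tend to form poorly conducting sheets if replated after about three weeks, for unknown reasons, even when given time to recover.

Your cells will arrive from rich, salted broth. In the related *Lactococcus lactis*, rich media or added salt can protect low-c-di-AMP mutants from later lysis despite washing, probably through an effect on turgor. I therefore suspect that you will see little difference, even if your mutant is fragile.

In *L. lactis*, final growth in unsalted glucose-yeast extract broth (GY) reveals the defect. Your species needs a pilot to establish whether that holds:

1. Keep the present medium for stocks and starters.
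2. Prepare GY with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre, and confirm that both strains grow in it.
3. Dilute each starter 1:100 into GY and into your present medium.
4. Include mutant rescue controls in GY with 0.05–0.2 M NaCl.
5. Shock each culture at OD600 0.5. If the strains separate best after unsalted GY, adopt it as the final medium.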